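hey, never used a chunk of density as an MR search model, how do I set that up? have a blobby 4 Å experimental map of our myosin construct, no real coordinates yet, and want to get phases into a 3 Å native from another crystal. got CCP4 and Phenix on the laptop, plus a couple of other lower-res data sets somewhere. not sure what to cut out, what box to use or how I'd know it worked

Cut out one molecule's density, put it in a big P1 box, and give Phaser the resulting structure factors as an ensemble. For myosin, start with just the motor domain, since the converter and lever arm often move.

Take your best density-modified map, mark the domain with dummy atoms or a roughly docked homologue in Coot, and run phenix.cut_out_density with a soft mask extending about 5 Å beyond them. Exclude neighbouring molecules, and pad the box to at least 2.5 times the domain's width in each direction.

Phaser needs the amplitudes and phases, the cutout's extent and centre (write these down when cutting), its protein mass and an RMS error, for which try 1.5 Å. Search to 4 Å in all the alternative space groups.

A TFZ above 8, a clearly leading LLG and sensible packing are good signs. The real proof is new density outside the cutout, such as the lever arm, after density modification.

Then extend phases gradually to 3 Å with phenix.multi_crystal_average or DMMULTI. Dig out those other data sets too, because non-isomorphous ones strengthen the averaging. If one shares your phased crystal's space group with a slightly different cell (say 1–2%), try averaging with it before cutting, starting from the identity operator. The molecule has probably barely moved, so even low-res data may give you a cleaner search model. Keep the result if connectivity improves.

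If nothing turns up, tighten the mask and try 5–6 Å. It's also worth running a known myosin motor domain or AlphaFold model first, as that may solve the native outright.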